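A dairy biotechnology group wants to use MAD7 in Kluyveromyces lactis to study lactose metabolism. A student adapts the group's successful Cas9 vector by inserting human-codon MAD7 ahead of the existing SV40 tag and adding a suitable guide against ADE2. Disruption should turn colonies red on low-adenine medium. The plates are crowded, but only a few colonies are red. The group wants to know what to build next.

**1. Which part of the construct deserves attention first?**

The SV40 tag does. It is a nuclear localization signal, and a signal adequate for Cas9 can serve MAD7 badly. In Komagataella phaffii, exchanging it for that yeast's Set7 signal can improve disruption roughly tenfold or more. The tempting alternative, recoding for the host, can eliminate editing and make transformants scarce there. Stronger expression and extra signal copies are not established remedies either. The evidence is narrow even in K. phaffii, so neither Set7 nor a native K. lactis signal can be presumed best here.

**2. How should the student find a better construct?**

She should build reading frames containing a start codon, MAD7, one C-terminal signal and a stop codon. She should compare SV40, Set7 and perhaps a native candidate on her present gene, and if possible on other codon versions. Testing all pairings matters because the best signal can change with the gene, and even human-codon versions can differ severalfold.

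The promoter should stay fixed. A reasonable starting guide uses the developer's E. coli scaffold flanked by ribozymes, with a 21-nucleotide spacer next to a protospacer adjacent motif that begins with three thymines. She should try at least two spacers and compare constructs using the same one. For each construct, she should score 40–70 transformants chosen regardless of color and count total colonies, since low yield might indicate toxicity.

**3. What remains once a construct gives many red colonies?**

It must be validated at other genes, where it may do much worse. At disruption frequency p, picking ln(0.05)/ln(1−p) colonies gives a 95% chance of at least one mutant, which means 14 colonies at 20%. Candidates need sequencing, because in-frame changes may retain function. If licensing and target sites allow, the proven Cas9 vector is still the sensible routine tool.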